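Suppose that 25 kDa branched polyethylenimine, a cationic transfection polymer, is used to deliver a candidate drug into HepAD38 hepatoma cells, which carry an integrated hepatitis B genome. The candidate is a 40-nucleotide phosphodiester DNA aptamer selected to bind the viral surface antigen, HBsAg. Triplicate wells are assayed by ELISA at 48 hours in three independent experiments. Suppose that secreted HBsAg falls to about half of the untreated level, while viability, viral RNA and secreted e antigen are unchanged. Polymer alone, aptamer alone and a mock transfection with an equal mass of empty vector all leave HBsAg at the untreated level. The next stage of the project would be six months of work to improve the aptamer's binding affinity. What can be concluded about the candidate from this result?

A halving across three experiments looks real, so I want to know what caused it. Polyethylenimine can be toxic, but dying cells or a general secretory block should also lower e antigen, and reduced transcription should lower viral RNA. Neither changed, and viability held. The effect seems confined to the production, release or detection of HBsAg.

Could the aptamer simply hide the epitope from the ELISA antibodies? Aptamer alone did nothing, which argues against masking in the medium. Unprotected phosphodiester DNA is degraded in serum, and polymer could prolong its survival, so that control is imperfect. Still, DNA held in polymer is also less available to bind antigen, and I rank this as a lesser concern.

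The empty vector is supposed to show that delivering any DNA is harmless. But a plasmid is a double-stranded circle of several thousand base pairs. Taking 5 kb as an example, it contains 10,000 nucleotides, so an equal mass of 40-mer supplies 250 times as many molecules, with free ends and exposed bases. These also separate from the polymer more readily and bind different proteins. Naked aptamer barely reaches the cell interior, so only the treated wells contain a substantial intracellular dose of short, single-stranded DNA.

Could that alone lower HBsAg selectively? Surface antigen leaves as assembled lipoprotein particles, whereas e antigen is secreted as a soluble protein, so disturbing particle assembly would give this same pattern. Nucleic acid polymers of about 40 nucleotides can inhibit HBsAg release largely independently of sequence. Those are phosphorothioates, which makes the same activity uncertain for this backbone, but nothing here excludes it.

I can conclude that the transfected oligonucleotide lowers measured HBsAg, and I am confident that these controls cannot attribute that to aptamer binding. The risk is six months spent improving an irrelevant affinity. I would first transfect scrambled 40-mers of matching composition and backbone, confirmed not to bind HBsAg, under identical conditions, and proceed only if the aptamer clearly outperforms them.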